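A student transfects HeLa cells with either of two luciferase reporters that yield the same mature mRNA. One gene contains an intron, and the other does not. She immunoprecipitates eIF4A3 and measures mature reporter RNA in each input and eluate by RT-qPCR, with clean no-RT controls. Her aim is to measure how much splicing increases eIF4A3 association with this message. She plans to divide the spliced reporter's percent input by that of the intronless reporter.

**When does an intronless denominator mislead?**

It misleads when taken as unbound background. Cellular eIF4A3 binds intronless RNAs weakly as a class, so enrichment can be understated. Findings vary among labs, so check any supposed negative by control IP and depletion.

**Does that affect her plan?**

No. She is asking what splicing adds, so any binding without splicing belongs in her baseline.

**What should she calculate?**

She should divide spliced by intronless percent input as planned, average the log ratios across biological replicates, and report the fold preference for spliced RNA.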